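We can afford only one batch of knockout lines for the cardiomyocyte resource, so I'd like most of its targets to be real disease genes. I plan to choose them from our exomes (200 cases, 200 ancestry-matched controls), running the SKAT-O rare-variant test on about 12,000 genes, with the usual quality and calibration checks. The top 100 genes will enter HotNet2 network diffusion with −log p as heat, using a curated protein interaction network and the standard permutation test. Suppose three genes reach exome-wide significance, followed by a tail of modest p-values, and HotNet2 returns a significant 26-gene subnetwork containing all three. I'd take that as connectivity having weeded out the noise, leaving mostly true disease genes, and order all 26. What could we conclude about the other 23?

For most of the 26 to be real, the tail must contain a fair number of disease genes, and connectivity must pick them out. Your matching and calibration checks support the p-values, but establish neither of those things.

Among 12,000 calibrated tests, chance alone puts about 100 genes below p = 0.008. With 200 cases, power for rare variants is low, so your top 100 could easily be mostly noise beyond the three hits.

Would diffusion remove that noise? An exome-wide hit carries heat of at least 5.4, against roughly 2 to 3 for a tail gene. Real and chance genes in the tail therefore start with similar heat, and their inclusion depends largely on network position. A chance gene near a strong hit can join its subnetwork. Proximity to a disease gene does raise the odds somewhat, but curated networks also give well-studied genes more connections, and better odds can still be well short of even.

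That leaves the permutation test. It asks whether subnetworks of that size are more numerous than expected after randomization, and does not test individual members. Three real, neighbouring hot genes could help produce a significant subnetwork with passengers attached. You could thus see this result whether many or almost none of the other 23 were real, and you need at least eleven of them for a majority, even granting all three hits.

The 23 would be candidates with modest association and network proximity, with no grounds for calling them mostly true. I would not order all 26. Build the batch around the three significant genes, adding only those others that gain independent genetic support, such as rare-variant association in a separate cohort or segregation in families, even if the batch ends up smaller.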